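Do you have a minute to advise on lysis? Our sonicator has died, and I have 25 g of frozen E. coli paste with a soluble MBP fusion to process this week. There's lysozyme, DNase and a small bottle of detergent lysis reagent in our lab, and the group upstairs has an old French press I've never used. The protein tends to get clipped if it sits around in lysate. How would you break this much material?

I'd use the French press, which is quick and suits this scale. Ask someone upstairs to inspect it and run the first pass with you, as the pressure is hazardous.

Chill the cell beforehand. Resuspend the paste until lump-free in 125 mL of cold buffer with protease inhibitors, 1 mM PMSF, 10 µg/mL DNase and 2 mM MgCl2. Make two passes at about 15,000 psi, within the cell's rating, collecting on ice. Spin at 30,000 g for 30 minutes and load immediately onto a ready column to limit clipping.

If the press is unusable, give it 1 mg/mL lysozyme with inhibitors for 30 minutes on ice, freeze and thaw quickly, then add DNase and magnesium. Skip the detergent, since you'd need about 125 mL and it can weaken amylose binding.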